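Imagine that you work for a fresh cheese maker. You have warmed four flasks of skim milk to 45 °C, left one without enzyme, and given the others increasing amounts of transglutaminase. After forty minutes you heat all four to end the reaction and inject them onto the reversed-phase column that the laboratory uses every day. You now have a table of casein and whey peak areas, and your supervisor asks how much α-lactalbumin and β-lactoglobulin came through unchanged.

Most of you would divide treated area by control area and call that survival. But a detector counts whatever arrives, and you have just made a crowd of new, cross-linked molecules. Some probably arrive with the whey proteins, although we do not know exactly which.

Think about the arithmetic. If the reacted casein amounts to twice the whey protein, and both give the same response, a twentieth of it is enough to conceal the loss of a tenth of the whey. Any more, and the peak grows as the protein vanishes. So a ratio clearly above one exposes interference, and a ratio of one may be two effects cancelling.

What do you do? You change the basis of separation. Put all four samples on a non-reducing 4–20% SDS gel, alongside unheated milk and milk protein standards. Find the two whey monomers and follow them from the enzyme-free lane to the highest dose. Fading means modification, and calibrated densitometry tells you how much. Tell your supervisor that they survived only when that independent evidence is precise enough to support it.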